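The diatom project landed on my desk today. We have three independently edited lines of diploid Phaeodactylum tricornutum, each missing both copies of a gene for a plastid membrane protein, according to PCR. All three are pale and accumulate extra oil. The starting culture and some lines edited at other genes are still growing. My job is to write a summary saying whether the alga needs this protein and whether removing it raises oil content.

This alga is heterozygous, so three matching lines could share chromosome-scale loss of heterozygosity, caused by editing or selected because it permits survival. PCR cannot tell me. I need genomes from the starting culture, every knockout and the other edited lines. Wherever the parent has two alleles, I will chart the alternate allele's share of reads, looking for runs that go from one half to zero or one. Controls will help separate editing effects from selection. If all knockouts have long runs, my summary must leave both the parent's need for the protein and the cause of the oil unresolved.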